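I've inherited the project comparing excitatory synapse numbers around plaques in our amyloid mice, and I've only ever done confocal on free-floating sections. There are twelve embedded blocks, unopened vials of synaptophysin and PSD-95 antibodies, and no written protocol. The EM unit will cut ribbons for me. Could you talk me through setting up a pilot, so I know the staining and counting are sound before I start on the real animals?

Start with one wild-type block and one plaque-bearing block you can spare, and aim to get the same count twice from each. First find out how they were embedded. Acrylic resin such as LR White is what you want, whereas osmicated epoxy blocks will probably stain poorly. Check that your primaries come from different hosts.

Ask the EM unit for about eight ribbons per block, each of 20 to 30 serial 70 nm sections, on gelatin-subbed coverslips. Ring them with a hydrophobic pen, apply 50 mM glycine in TBS for 5 minutes, and block for 5 minutes in 0.1% BSA with 0.05% Tween. Incubate in primaries overnight at 4 °C, trying 1:50, 1:100 and 1:200. Wash, apply cross-adsorbed secondaries at about 1:150 for 30 minutes, wash again and mount with DAPI. Include a no-primary control, and add an amyloid antibody from a third host, since thioflavin S mainly shows cores. Use a sealed humid box, because these drops dry easily and drying ruins the ribbon.

Image the same field on every section with a widefield 63x or 100x oil objective at about 100 nm per pixel, then align the stack in Fiji, applying one channel's transforms to the others. Good staining gives crisp puncta that recur on adjacent sections, with nearly empty nuclei.

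Count PSD-95 puncta spanning at least two sections with a synaptophysin partner within about 0.5 µm, per volume of neuropil. Something around one per cubic micron is reasonable in wild-type cortex. Choose the dilution where this density levels off, trying 1:25 if it is still rising at 1:50. The percentage of puncta with a partner is a poor guide here, because an overdiluted antibody can lose synaptic and stray puncta together and look just as specific. Check a small volume by eye, and shift one channel to estimate chance pairing. Then repeat on another day, aiming for agreement within roughly 15%.

For plaques, use 10 µm bins from the edge and exclude cores, somata and vessels from the volume. Watch for swollen synaptophysin-positive neurites, which can masquerade as terminals. Once the pilot repeats, freeze the settings, blind the blocks, mix groups in each staining run, and treat the mouse as your n.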